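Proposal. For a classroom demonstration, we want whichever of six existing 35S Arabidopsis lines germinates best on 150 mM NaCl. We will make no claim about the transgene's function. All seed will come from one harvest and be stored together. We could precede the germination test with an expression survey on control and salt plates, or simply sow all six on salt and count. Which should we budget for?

Review. Unequal seed age often confounds germination tests, but your shared harvest covers that.

This resembles experiments in which a gene is assumed to stay active after conditions change. Salt can deplete a 35S-driven transcript and conceal a benefit, which is why tests of gene function should choose lines by expression under stress. To mislead, however, that loss needs someone to read poor performance as a verdict on the gene.

You are asking only which stock germinates best. Any transcript loss is already reflected in that performance, so measuring it couldn't change the winner. Sow all six on replicate salt plates, count on the same day, and use the best.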